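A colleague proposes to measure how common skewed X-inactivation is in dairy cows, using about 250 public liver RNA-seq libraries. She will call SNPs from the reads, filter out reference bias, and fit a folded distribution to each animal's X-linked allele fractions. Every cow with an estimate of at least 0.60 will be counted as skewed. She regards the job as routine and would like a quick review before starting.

The plan needs an autosomal control in every library. Cattle are among the species in which a small proportion of public samples show allelic imbalance on autosomes as well as the X, and reference-bias filtering does not remove it. The cause is unknown, but X-inactivation spares autosomes, so these X estimates cannot be taken as fractions of cells. Counting them would probably overstate how common skew is. The revised procedure is as follows.

1. Correct mapping bias, keep SNPs with at least ten reads for each allele, and retain the deepest one per gene. Discard sites whose reference fraction, averaged over samples, falls outside 0.40–0.60, along with pseudoautosomal sites.

2. Fold each reference fraction r into x = max(r, 1 − r). Where there are ten or more SNPs, fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with μ from 0.5 to 1. If a cow has surprisingly few X-linked SNPs, seek DNA genotypes, because extreme skew can disguise heterozygous sites.

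3. Remove regions that escape inactivation. Among samples with a provisional μ of at least 0.70, find X-linked megabase bins whose folded fractions average under about 0.65, drop those bins, and refit. Use 0.60 for both numbers if few cows are skewed.

4. Repeat the calling, SNP filtering and fitting on the two autosomes nearest in size to the X, with no change of thresholds. This is the essential addition.

5. Set aside each library in which either autosome reaches 0.60. That cutoff is workable because the vast majority should fall below it. Should most fail, examine depth, variant calling and the cutoff before discarding anything.

Passing does not rule out artifacts confined to the X, but it makes her intended reading reasonable. She should proceed with the passing libraries and report X estimates of 0.60 or more as probable skew.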